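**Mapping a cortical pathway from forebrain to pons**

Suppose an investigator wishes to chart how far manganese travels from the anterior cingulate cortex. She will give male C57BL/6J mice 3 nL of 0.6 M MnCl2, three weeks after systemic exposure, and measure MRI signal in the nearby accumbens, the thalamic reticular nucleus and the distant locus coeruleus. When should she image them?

The natural choice is to wait 24 h so that the farthest region can fill. Yet the locus coeruleus, like the reticular nucleus, enhances by 6 h and fades by 24 h, while the ipsilateral accumbens continues to brighten. Waiting understates the early signal. The reason remains uncertain, and enhancement beside the fourth ventricle could reflect leakage into cerebrospinal fluid instead of axonal transport. An early image records it either way. Unless all targets are known to hold or gain, scan before injection and at 30 min, 6 h and 24 h, and measure every region at both delayed times.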